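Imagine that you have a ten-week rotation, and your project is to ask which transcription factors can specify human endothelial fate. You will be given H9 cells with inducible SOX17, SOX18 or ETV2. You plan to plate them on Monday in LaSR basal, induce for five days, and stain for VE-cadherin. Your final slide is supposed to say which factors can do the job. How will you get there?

A rushed slide would say that SOX17 fails and ETV2 is mediocre, and both claims would be wrong. Replate those SOX17 cells on day 2, and almost half turn positive. Induce ETV2 in plain DMEM/F12, and the great majority convert without replating. Your culture conditions would have concealed both abilities.

So spend your first weeks running each factor in LaSR basal, mTeSR and DMEM/F12, both replated and undisturbed, with uninduced controls and everything else matched. Count the cells and read VE-cadherin, CD34 and CD31 separately on day 5. Make your slide from that comparison.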